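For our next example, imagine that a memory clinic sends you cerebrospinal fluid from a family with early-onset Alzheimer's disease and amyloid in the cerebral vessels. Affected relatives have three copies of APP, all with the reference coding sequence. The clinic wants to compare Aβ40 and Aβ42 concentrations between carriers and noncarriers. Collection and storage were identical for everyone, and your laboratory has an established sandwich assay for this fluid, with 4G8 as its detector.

An immunoassay measures antibody binding, and its signal becomes a concentration only if the sample peptide behaves like the standard. So when you hear that a family has an APP variant, ask whether it changes anything the antibodies touch.

With the Arctic mutation it would, because that substitution falls within the site recognized by 4G8. You would then compare detectors on pooled specimens and check calibration with mutant peptide. You could not simply declare 6E10 the winner, since an antibody with an altered binding site can still give the more sensitive assay.

Now look at what this family has inherited. There is an extra copy of the gene, and every copy encodes the normal protein. Carriers and noncarriers therefore present the same epitopes as the standards, and the genotype gives us no reason to shop for another antibody or order special calibrators.

Go ahead with the established assay. Distribute both groups across the plates, include your routine controls and read concentrations from the ordinary curve. You can then compare the groups directly.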